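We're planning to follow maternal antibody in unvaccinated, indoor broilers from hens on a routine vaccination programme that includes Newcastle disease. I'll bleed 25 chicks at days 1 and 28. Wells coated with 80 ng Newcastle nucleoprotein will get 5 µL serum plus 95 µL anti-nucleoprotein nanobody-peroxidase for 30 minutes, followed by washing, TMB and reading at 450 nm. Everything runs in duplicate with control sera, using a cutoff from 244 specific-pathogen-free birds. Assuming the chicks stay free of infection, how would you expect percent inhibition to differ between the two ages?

Hens given conventional live or inactivated whole-virus Newcastle vaccines make anti-nucleoprotein IgY, which reaches chicks through the yolk. This antibody competes with the nanobody-peroxidase, lowering absorbance and raising percent inhibition. A programme using only a fusion-protein vector vaccine would supply none, but routine breeder programmes ordinarily include whole virus.

Maternal antibodies against other poultry viruses could mislead if they also blocked the probe. They would need to bind at or beside its single epitope strongly enough to compete at a 1:20 serum dilution. Infectious bronchitis, bursal disease and influenza viruses have no closely related nucleoprotein, making this unlikely. Other avian paramyxoviruses are more plausible candidates, but nothing suggests that the hens were exposed.

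With a circulating half-life of roughly four to five days, 27 days allows about five to seven halvings, leaving roughly 1–2% of the starting concentration. Rapid broiler growth favours the low end.

Percent inhibition should therefore be high at day 1, with most or all chicks positive, and much lower at day 28, with most near or below the cutoff. A few chicks that started highest may remain weakly positive. Because inhibition saturates, its decline will not be proportional to the fall in antibody concentration.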